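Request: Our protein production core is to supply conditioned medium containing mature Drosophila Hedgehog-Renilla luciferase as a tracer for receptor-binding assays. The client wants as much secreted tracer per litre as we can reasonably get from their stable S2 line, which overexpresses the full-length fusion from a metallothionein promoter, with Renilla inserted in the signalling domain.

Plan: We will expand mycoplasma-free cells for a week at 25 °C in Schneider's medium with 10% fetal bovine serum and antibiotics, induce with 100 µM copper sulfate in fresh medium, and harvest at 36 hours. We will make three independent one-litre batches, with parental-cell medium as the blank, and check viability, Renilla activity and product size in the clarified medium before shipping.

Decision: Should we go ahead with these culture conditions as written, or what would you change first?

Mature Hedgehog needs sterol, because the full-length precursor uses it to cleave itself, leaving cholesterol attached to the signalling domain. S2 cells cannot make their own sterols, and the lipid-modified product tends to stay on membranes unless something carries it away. Release should be helped by the lipoproteins in our serum, so the serum stays. What I cannot assume is that a medium adequate for growth provides enough sterol to mature an overexpressed protein. Cleavage happens in the endoplasmic reticulum, where cholesterol is normally scarce, and here every molecule consumed has to be replaced from outside. If induction outruns that supply, precursor could accumulate or be degraded without being secreted. We might then ship three consistent batches that pass every check yet contain much less tracer than the line could make. Stronger induction would mostly add to the backlog.

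That risk is cheap to address, so I would supplement both the expansion and induction media with a water-dispersible cholesterol concentrate, leaving the copper and harvest time as written. One small trial at zero, half, one and two times the supplier's recommended strength will show whether it helps and whether the cells tolerate it. We should then run the litre batches at whichever dose gives the most active, correctly sized tracer with good viability.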